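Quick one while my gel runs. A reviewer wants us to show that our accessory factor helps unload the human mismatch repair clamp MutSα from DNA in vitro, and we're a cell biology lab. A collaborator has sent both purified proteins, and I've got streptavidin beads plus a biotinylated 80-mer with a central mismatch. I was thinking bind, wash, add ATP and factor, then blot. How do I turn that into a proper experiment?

Your plan works, provided you block the free DNA end. ATP turns MutSα into a sliding clamp that runs off open ends by itself, which would mask your factor's effect. I'd start with these conditions:

1. Reorder the duplex, ideally with a G/T mismatch, with biotin at one end and digoxigenin at the other. Immobilise about 1 pmol per sample on magnetic streptavidin beads and cap with anti-digoxigenin antibody.
2. Bind 20 to 50 nM MutSα for 15 minutes at room temperature in 25 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT, 0.1 mg/mL BSA and 0.02% Tween 20.
3. Wash twice quickly, then split into buffer, 1 mM ATP, factor, and ATP plus factor. Start with 100 nM factor and match its storage buffer throughout. Include excess unbiotinylated mismatched DNA to prevent rebinding.
4. Sample at 0, 1, 2, 5, 10 and 20 minutes, since a single endpoint can miss faster release.
5. Blot beads and supernatants for MSH6 or MSH2 within the linear range. Plot the fraction retained from three independent experiments and compare half-lives.

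Pilot it without factor first. MutSα should prefer mismatched over matched DNA, barely bind empty beads, and leave uncapped DNA much faster than capped DNA with ATP. If capped DNA also empties immediately, check the cap and lower the salt or temperature.

For the reviewer, add a factor titration and a binding-defective mutant, or heat-inactivated factor if you have none. ATPγS tests whether hydrolysis is needed. Also confirm that the DNA and cap stay on the beads, because contaminating nuclease would look just like unloading.

Biotin at both ends is a simpler alternative if you saturate free ends with streptavidin, although capping is harder to verify. If release is too fast to sample by hand, ask a core facility to run the capped substrate by SPR or biolayer interferometry.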